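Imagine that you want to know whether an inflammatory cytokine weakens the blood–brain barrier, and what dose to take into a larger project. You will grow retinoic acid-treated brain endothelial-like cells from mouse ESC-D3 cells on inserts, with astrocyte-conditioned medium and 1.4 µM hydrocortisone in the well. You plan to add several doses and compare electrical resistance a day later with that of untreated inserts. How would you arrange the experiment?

Before you choose doses, ask whether there is a finished barrier to weaken. Many of you will reach for the human iPSC timetable and treat at 48 hours. But these mouse cells spend about a week tightening. On day 3 they have less than half the roughly 400 Ω·cm² they reach by day 7. Treat early, and a lower reading could mean either that you damaged the barrier or that you slowed its formation. You could pick your dose for the wrong effect.

Why are they slow? Perhaps junctions mature gradually, or perhaps dividing cells fill gaps, but neither idea has been tested.

So build the barrier first. Keep 10 µM all-trans retinoic acid in during endothelial differentiation and on the inserts, because it raises resistance about fourfold. Coat with collagen IV at 80 µg/mL and fibronectin at 20 µg/mL, which gives about twice what laminin-511 does. Seed a million cells per square centimetre and feed daily. Your working window is days 5–10. Choose inserts holding steady at 300 Ω·cm² or more, dose on day 7, and read on day 8.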